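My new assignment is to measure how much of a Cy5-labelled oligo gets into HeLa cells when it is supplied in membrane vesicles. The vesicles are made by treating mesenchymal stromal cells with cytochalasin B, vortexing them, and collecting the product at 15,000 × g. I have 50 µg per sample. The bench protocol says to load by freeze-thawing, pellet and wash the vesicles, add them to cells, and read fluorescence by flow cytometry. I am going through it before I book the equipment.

The wash deserves a moment's thought. Removing free oligo becomes risky when a tiny prep of natural extracellular vesicles has to be brought down again in an ultracentrifuge. Nearly all the associated fluorescence can disappear, probably because little of the material is recovered. With that kind of sample, I would leave the mixture unwashed and compare it with an equal concentration of oligo alone.

Mine, however, were induced with cytochalasin B. These larger vesicles sediment at 15,000 × g, which is how we collect them in the first place. No ultracentrifugation is involved, so I have no reason to abandon the wash.

I will follow the protocol as written. After loading, I will spin at 15,000 × g for 30 minutes, discard the supernatant, wash at the same setting, and resuspend in medium. The cells get four hours with the vesicles before rinsing and cytometry, alongside the usual untreated, free-oligo and lipofection wells. Washing also lets me measure the retained oligo, which I expect to be a small fraction of the input.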